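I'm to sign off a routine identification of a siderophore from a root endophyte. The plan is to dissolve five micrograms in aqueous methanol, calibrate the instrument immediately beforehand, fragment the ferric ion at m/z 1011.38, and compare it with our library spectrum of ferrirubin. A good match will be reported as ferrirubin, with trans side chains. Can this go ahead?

Mass drift would be the standard objection, and the fresh calibration answers it. What I don't see is any test of whether the wrong isomer would match too. Agreement with a reference excludes only those alternatives that would have looked different under the same conditions.

The alternative here is ferrirhodin, the cis isomer, and as iron complexes the two fragment similarly. We'd probably get a good score either way, and could record a cis compound as trans.

The distinction appears in the protonated, iron-free ligands. I can't derive that, as the mechanism is unknown, but I can use it. I'll add a treatment of the aqueous sample with excess 8-hydroxyquinoline (60 °C, 30 minutes), five chloroform extractions, and C18 cleanup of the aqueous phase. With so little material, a portion goes through first. The precursor then becomes m/z 958.47.

To write "trans", I want a prominent 828.399, from expulsion of an internal hydroxyornithine (130.074 Da) with all three acyl groups still attached. If I mainly see acyl groups leaving, 112.052 Da at a time, I'll write "cis". The rule rests on few compounds, so the report will say "geometry assigned by MS/MS of the iron-free ligand".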